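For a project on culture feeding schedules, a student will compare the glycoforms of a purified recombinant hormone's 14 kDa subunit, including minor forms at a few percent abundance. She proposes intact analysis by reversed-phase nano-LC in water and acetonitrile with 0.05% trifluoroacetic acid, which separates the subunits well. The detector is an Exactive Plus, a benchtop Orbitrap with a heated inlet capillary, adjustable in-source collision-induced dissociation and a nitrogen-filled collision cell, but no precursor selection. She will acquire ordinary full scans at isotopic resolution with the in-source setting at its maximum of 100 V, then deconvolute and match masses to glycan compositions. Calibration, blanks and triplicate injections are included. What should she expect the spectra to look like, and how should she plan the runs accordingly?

Matching deconvoluted masses to glycans assumes that each glycoform arrives as an intact ion carrying only protons. That is usually reasonable with formic acid and a source assisted by hot gas. Here the acid is trifluoroacetic acid, which pairs strongly with basic sites, and nanospray normally relies on the inlet alone for drying.

Signal suppression is a familiar cost of this acid, but low flow and a modest concentration should make it tolerable. Resolving isotopes at 14 kDa is within the instrument's capability. The serious question is whether 100 V does too much or too little.

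Too much would strip fragile sialic acids and create false glycoforms. That remains a risk, but ion pairing lowers the charge, and so the energy gained from a given voltage, while a protein spreads that energy over many bonds. The maximum setting therefore does not guarantee even complete removal of the acid. From general knowledge of this instrument design, source activation is brief, whereas the nitrogen-filled cell offers a further stage of repeated collisions.

The more likely outcome, held with moderate confidence, is that each glycoform appears at fairly low charge with a ladder of adducts spaced by about 114 Da. Satellites of major forms could exceed or overlap genuine forms at a few percent. They could also be misassigned, since replacing one sialic acid with two N-acetylhexosamines adds about 115 Da, within an isotope assignment error of one adduct. Blanks contain no protein to form adducts, and triplicates would simply reproduce them.

She should keep the separation but plan to acquire through the collision cell, using all-ion fragmentation mode at low energy to shake off the acid. No precursor selection is needed for this. Before the comparison, she should step the energy upward on one pooled sample and choose the lowest value that collapses the 114 Da ladder without increasing sugar oxonium ions or 291 Da losses, lowering the source voltage if those are already evident. That setting should then stay fixed for every feeding schedule.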